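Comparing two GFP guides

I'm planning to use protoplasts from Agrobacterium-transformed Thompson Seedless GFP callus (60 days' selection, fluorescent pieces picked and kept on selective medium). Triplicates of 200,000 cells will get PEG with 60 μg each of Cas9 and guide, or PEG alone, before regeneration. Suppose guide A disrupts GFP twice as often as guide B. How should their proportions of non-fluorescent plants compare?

Each regenerated plant generally traces back to one protoplast, so the proportion of non-fluorescent plants should follow the proportion of cells in which GFP was knocked out. Losing GFP should have little effect on regeneration, and both guides are delivered under the same conditions.

Could some dark plants instead come from untransformed cells that survived selection? These would add a similar background to both groups and pull the ratio towards one, but only appreciably if they were common relative to the edited cells. Your callus has had 60 days of selection, been picked for fluorescence and stayed on selective medium, so such cells should be rare. The PEG-only plants also come from the same material and measure that background directly. You can expect all or nearly all of them to fluoresce.

The difference in disruption should therefore carry through to the plants. For illustration, if guide B knocks out GFP in 10% of cells and guide A in 20%, you would expect roughly 10 and 20 dark plants per hundred regenerated. The observed ratio will scatter according to how many plants you score, which will be far fewer than the 200,000 cells treated.

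**Guide A should give about twice the proportion of non-fluorescent plants that guide B does.**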